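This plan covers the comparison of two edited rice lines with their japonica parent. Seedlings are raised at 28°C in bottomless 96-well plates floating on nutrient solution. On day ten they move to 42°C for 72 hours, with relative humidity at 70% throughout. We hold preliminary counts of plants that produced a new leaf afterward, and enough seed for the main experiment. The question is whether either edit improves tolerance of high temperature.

A quick comparison of these counts would attribute every death to temperature, although some seedlings may have dried out. Floating on solution does not protect a shoot that transpires faster than its roots absorb.

The primary analysis will therefore compare each edit's advantage at 70% humidity with its advantage near saturation, both at 42°C. We predict higher survival near saturation because the water saved should outweigh the cooling lost.

After piloting 72 and 96 hours to obtain partial survival, we will run three independent experiments with about 50 seedlings per line and humidity. Solution will be replenished daily, and scoring will follow ten recovery days.

Within each experiment, we will calculate edited minus parental survival at each humidity, then subtract the humid gap from the drier gap. A consistently positive value implicates water retention. A gap remaining in humid air suggests another defense.

Because support for this prediction is limited, we will also record leaf water content through 36 hours, along with leaf and solution temperatures. Drier leaves that are no hotter would support dehydration as the cause of extra deaths.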